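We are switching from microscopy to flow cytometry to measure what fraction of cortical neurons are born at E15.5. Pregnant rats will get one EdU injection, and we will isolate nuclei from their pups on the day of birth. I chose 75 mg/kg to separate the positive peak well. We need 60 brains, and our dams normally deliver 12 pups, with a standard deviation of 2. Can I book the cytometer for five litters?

Your brighter peak could cost you brains. Whatever instrument reads the label, the embryos must carry it through days of cell division, and EdU above about 25 mg/kg can reduce how many reach birth. The size of that loss is poorly defined.

Inject 25 mg/kg instead. Litters are little changed at 10 to 25 mg/kg, and click chemistry detects those doses readily in sections. Confirm separation on your cytometer with the first litter, using nuclei without EdU to set the gate. If it is poor, work on permeabilization and fresh click reagents before touching the dose.

Then book for six litters. The yield you can expect with about 95% assurance is n × m − 1.645 × s × √n, for n dams, treated mean m and standard deviation s. If the mean stays at 12, that is about 53 pups from five dams and 64 from six.

Run the pregnancies in waves and record live births, including zeros. Should counts fall below normal while the peak remains distinct, step down toward 10 mg/kg.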